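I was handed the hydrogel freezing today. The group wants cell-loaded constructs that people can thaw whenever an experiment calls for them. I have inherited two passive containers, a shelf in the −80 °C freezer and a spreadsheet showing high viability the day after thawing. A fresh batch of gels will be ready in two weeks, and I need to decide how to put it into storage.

What does the spreadsheet actually tell me? It shows that membranes were intact at 24 hours. Damaged cells can manage that and still stop growing, secrete little and die later. Nor can I assume my containers match, since equal ratings can hide a threefold gap in cooling time.

So my first job is to borrow a logger rated for −80 °C. I'll put its probe in our normal volume of freezing medium, load the other slots, seal the lid and copy our routine, prechilling included. About four runs per container, read every two minutes, should do.

I want 30 °C divided by the time from −10 to −40 °C to be near 1 °C/min. A fast container gets extra insulation and another test. Afterwards I'll keep load, starting temperature and position unchanged, and time nitrogen transfer by the slowest run.

I still won't know how our cells respond. I'll check pilot gels against unfrozen batchmates at 24 and 96 hours for death, spreading, secretion and total cells, multiplying density by gel volume in case they shrink.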